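Seeing little carbon in a soil's washed mineral fraction, one might decide that its minerals store little. Some of that carbon, though, went down the sink when the salty separating liquid was rinsed out, probably as dissolved matter and dispersed particles. Purity is often bought with part of the very substance to be measured.

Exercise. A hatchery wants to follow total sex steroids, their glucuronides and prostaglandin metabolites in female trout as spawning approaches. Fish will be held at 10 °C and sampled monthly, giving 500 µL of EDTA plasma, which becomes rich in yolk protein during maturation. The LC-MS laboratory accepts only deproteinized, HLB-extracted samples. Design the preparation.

Solution. The required cleanup produces waste that nobody will assay, and any target that follows the waste is subtracted unnoticed. For soil that waste is liquid, and for trout it is precipitated protein with hormones possibly still attached. We should suspect low readings, and a distorted seasonal curve if the loss changes with plasma composition. Soil analysts can skip their wash, but we must remove the protein, so we should try to detach the analytes first.

In established plasma work, proteinase K increases recovery, probably through such release, whereas pretreating with phosphoric acid can decrease it. Add internal standards, then 10 µL of 20 mg/mL enzyme and 10 µL of 0.25 M CaCl2. Shake at 37 °C for 15 minutes, precipitate with 250 µL of 0.1 M ZnSO4 plus 500 µL of cold methanol, and spin. Dilute the supernatant to 25% methanol for HLB. Since the gain in trout is unknown, compare digested and undigested pools from early and late in the season, and keep the digestion if it raises raw areas for the fish's own hormones.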